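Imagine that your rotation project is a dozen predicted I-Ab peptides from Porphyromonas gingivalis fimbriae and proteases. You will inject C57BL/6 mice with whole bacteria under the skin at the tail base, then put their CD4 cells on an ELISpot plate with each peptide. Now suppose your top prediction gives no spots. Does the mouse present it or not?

You can't tell. With this bacterium, that immunization can leave you blind to an epitope that T cells recognize after oral colonization. We have that from one epitope, minus a priming control, but don't throw your candidate away. Turn the experiment around. Inject the peptides in adjuvant, so that the rare cells multiply. Then offer those cells peptide in one well and killed bacteria in the next. The first well tells you the cells are there, and the second tells you that processing makes their epitope. Screen your dozen that way, and advance the ones that pass both.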